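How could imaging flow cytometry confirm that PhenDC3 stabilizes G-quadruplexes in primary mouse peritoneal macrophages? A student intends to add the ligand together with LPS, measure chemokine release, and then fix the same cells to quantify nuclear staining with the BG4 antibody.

The co-treated signal, minus that with LPS alone, equals the ligand's own effect plus any change LPS makes to that effect. For pyridostatin in an immortalized mouse macrophage line, these terms cancel, although cytokines still fall. A zero difference therefore cannot establish inactivity. Whether PhenDC3 behaves likewise in primary cells needs checking.

To separate the terms, stain and report vehicle, PhenDC3, LPS and both, at a functional dose and time tolerated with LPS, in three independent experiments. Treat the chemokine mechanism as a separate question, and judge ligand activity by PhenDC3 alone against vehicle.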